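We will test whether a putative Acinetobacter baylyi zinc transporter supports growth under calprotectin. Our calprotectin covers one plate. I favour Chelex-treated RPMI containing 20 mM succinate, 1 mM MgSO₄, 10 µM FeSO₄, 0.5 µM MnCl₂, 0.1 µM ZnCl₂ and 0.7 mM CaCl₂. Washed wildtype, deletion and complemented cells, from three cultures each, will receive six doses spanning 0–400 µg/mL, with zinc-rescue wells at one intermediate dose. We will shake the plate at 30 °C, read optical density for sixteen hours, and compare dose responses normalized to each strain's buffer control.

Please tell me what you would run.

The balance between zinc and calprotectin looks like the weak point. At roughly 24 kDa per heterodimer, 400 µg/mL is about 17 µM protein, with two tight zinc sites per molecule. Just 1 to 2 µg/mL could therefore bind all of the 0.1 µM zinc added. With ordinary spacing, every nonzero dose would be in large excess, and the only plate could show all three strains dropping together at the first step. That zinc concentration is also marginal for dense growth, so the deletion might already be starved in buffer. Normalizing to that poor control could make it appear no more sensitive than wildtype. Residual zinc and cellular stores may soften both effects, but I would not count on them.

The same arithmetic needs doing for manganese, because the strains should separate best when zinc alone limits growth. The top dose can capture about 17 µM manganese, and the medium supplies only 0.5 µM. Wildtype could then stall for want of a metal that its zinc transporter cannot provide, making a real defect shrink or vanish. Zinc rescue would not expose this, since excess zinc also displaces manganese from the protein.

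I would raise MnCl₂ to 25 µM in every well and leave zinc scarce. Manganese occupies only one of the two sites, so calprotectin can still compete for zinc. Use 0, 25, 50, 100, 200 and 400 µg/mL, with 25 µM zinc for rescue at 100 µg/mL. Outcomes differ among laboratories, so rehearse this medium without protein, confirming healthy wildtype growth and raising zinc slightly only if the deletion fails to grow. On the real plate, inspect unnormalized curves first, looking for doses that inhibit the deletion while wildtype and complemented cells keep growing.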